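Reading hastily, I would take weak interferon staining in sooty mangabey cells to mean that they hardly respond to inactivated virus. In fact they respond fast and stop sooner than macaque cells. Staining shows only cytokine retained after secretion is blocked, so a late block misses much of their output.

My other reading concerned natural killer cells in mixed blood cultures. Low oxygen suppresses their granule release early, yet after a week it matches the controls. The interferon difference even reverses, probably because dividing controls produce less. What I take from both is that a real difference can expire before anyone measures it.

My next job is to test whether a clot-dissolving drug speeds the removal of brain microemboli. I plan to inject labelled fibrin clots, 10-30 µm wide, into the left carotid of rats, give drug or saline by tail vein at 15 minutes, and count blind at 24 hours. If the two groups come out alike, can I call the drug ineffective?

I would be judging a rate from one endpoint, with a control that is changing too. Once fast and slow processes have both finished, they give the same reading. My saline rats resemble the control cultures, moving on their own, and the drug's head start is the difference that expires. I could discard a drug that works.

So I can't call it ineffective. Untreated rats can clear clots this small from both vessels and parenchyma within a day. Their persistence for days in mice is no guide, though preparation may matter as well as species.

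I'll pilot my clots immediately after injection and at 1, 3, 6 and 24 hours, adding a low, known dose of polystyrene beads in another colour. Brains with few beads will be excluded. I'll divide each clot-to-bead ratio by the immediate one, remembering that fragments can inflate it, and compare drug with saline while the controls still hold plenty of clots.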